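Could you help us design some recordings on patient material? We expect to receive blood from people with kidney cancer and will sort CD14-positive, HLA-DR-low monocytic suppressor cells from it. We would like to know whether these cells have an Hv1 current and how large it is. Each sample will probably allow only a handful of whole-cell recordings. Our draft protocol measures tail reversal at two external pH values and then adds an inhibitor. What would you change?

I would make sure that a cell without a measurable reversal can still give you an answer. In monocytic suppressor cells from mouse Lewis lung carcinoma, Hv1 currents are often below 100 pA and appear too small for reliable tails. Whether human blood cells behave similarly is unsettled, so treat the mouse procedure as your starting point and check it early.

1. Prepare solutions without sodium or potassium, using 75 mM NMDG and 180 mM MES or HEPES. Set the pipette to pH 6.2 and the bath to 7.4.
2. Devote your first few cells to tails. Give short and 500 ms prepulses, before and during ClGBI. If you see distinct, drug-sensitive tails whose reversal tracks external pH, keep your draft protocol. Do not insist on the full Nernstian shift.
3. If those tails are unreliable, apply two-second ramps from −60 to +150 mV at intervals of 10–15 seconds.
4. Correct every sweep separately. Fit the stretch from −60 to −30 mV with a straight line, extend it over the full range and subtract it. Average the remaining current near +145 mV across two or three sweeps. This reading lets you follow a small current without depending on its tail.
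5. Lower the bath to pH 6.4, 6.2 and 5.7, then restore it. Look for a decline that recovers.
6. Find the activation threshold with step families. In the mouse cells it lies near −15 mV at pH 7.4 and rises about 40 mV per unit of acidification. Use those figures as guides, since yours may differ.
7. Add 200 µM ClGBI during continued ramps. The mouse cells lose about three quarters of their current. Leave this until the end, because washout can be slow.

Inhibition by itself will not establish identity. Where pH-dependent gating and block agree, count the current as Hv1, and state that selectivity was unmeasured in any cell lacking a usable reversal.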